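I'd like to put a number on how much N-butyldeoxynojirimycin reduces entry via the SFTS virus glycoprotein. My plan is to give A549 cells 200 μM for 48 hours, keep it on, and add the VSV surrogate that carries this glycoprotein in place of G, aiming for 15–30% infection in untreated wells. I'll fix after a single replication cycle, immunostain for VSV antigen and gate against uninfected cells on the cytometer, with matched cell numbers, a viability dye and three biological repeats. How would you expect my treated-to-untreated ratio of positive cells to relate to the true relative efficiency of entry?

A cell scores positive only if the particle enters and the VSV core then makes enough antigen to cross the gate. The measured ratio therefore includes any drug effect on that second stage. To mimic a halving of entry, the drug would have to push half of the infected cells below threshold. That is unlikely here. N-butyldeoxynojirimycin inhibits glucosylceramide synthase and ER glucosidases, whereas VSV transcription and replication are cytoplasmic and have no evident need for either. Core antigen is also abundant, so a modest fall in expression would change brightness much more than the positive count. Similar staining intensity among positives, with a parallel VSV G-bearing virus, would confirm this.

Glucosidase inhibition could impair folding of newly made viral glycoprotein and reduce spread. However, the inoculum was made without drug and the assay ends after one cycle, so that effect has little opportunity to contribute.

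The remaining issue is that a cell entered twice counts only once. Under a Poisson model, productive entries per cell equal −ln(1 − f), where f is the positive fraction. Untreated infection of 30% corresponds to 0.357 entries per cell. Halving that gives 16.3% positive cells and a measured ratio of 0.54. Starting from 15%, the same halving gives 0.52. The bias is thus only a few percentage points, towards understating inhibition.

The treated-to-untreated ratio should closely track the true relative efficiency of productive entry, lying slightly above it if the drug inhibits. The best estimate is ln(1 − f treated) divided by ln(1 − f untreated), calculated for each repeat using background-subtracted fractions of viable cells. One minus that value is the reduction in glycoprotein-mediated entry of this surrogate into A549 cells at 200 μM.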